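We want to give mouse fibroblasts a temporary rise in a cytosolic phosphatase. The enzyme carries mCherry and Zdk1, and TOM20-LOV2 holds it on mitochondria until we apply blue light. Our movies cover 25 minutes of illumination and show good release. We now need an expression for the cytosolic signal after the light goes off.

Assuming decay to baseline at LOV2's reversion rate could greatly overstate recovery. Rebinding also needs accessible anchors, and plain TOM20-LOV2 tends to aggregate.

Light adds F_lit − F_base to the bleach-corrected signal. Darkness removes a fraction R of that addition, leaving F_end. Therefore R = (F_lit − F_end)/(F_lit − F_base).

Measure R per cell in a pilot and confirm mitochondrial return, because the evidence comes from one other cargo in human cells. If recapture is poor, insert moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Even then, allow for about half failing.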